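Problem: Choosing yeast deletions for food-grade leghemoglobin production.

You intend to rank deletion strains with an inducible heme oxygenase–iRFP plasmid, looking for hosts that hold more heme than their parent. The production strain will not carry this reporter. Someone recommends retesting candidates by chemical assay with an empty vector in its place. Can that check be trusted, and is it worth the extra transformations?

A ranking taken straight from reporter strains might discard a heme-rich host. In bacteria, a heme-consuming sensor can turn a mutant's surplus into a deficit that survives both chemical confirmation and omission of inducer, as uninduced cells still make oxygenase. Yeast may or may not respond that way, but the recommended check is sound regardless, because it removes the sensor altogether. Grow empty-vector candidates and parent in about four biological replicates, with identical medium, heme supply and harvest time. Determine heme chemically per unit biomass, and advance the deletions that beat the parent in those cultures.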